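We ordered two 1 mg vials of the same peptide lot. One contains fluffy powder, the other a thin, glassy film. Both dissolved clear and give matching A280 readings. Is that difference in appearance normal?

Yes, that's normal, even within one lot. The look of a lyophilized peptide depends on how it froze and dried, and a vial that warmed slightly during drying or picked up a little moisture can collapse from a fluffy cake into a glassy film. At 1 mg, small differences are very visible.

Clear solutions with matching A280 readings in the same volume mean that you have essentially the same amount of dissolved peptide in each, provided it contains tryptophan or tyrosine and the readings are comfortably above the blank. I'd use them interchangeably. Base the concentration on absorbance and the calculated extinction coefficient, since counterions and water often make up 10 to 30% of the powder's weight.

A280 says little about degradation, so if the film vial had a loose cap or the two behave differently in your assay, run both by HPLC or LC-MS. The same main peak and impurity profile would settle it, while extra peaks in one would justify asking the supplier for a replacement.

Now that they're dissolved, freeze single-use aliquots in low-binding tubes at minus 20 °C, or minus 80 °C for longer storage. Let future vials reach room temperature before opening to keep condensation out, and spin them briefly so that nothing is lost from the cap.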